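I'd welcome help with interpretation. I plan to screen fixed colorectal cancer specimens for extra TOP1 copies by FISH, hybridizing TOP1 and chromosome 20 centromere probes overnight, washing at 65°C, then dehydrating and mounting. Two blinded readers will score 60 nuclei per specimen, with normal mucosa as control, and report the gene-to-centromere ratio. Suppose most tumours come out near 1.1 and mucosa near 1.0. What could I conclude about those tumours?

You could conclude that most tumours have little or no TOP1 gain relative to the chromosome 20 centromere, but you could not conclude that they lack extra TOP1 copies.

TOP1 lies on 20q, and gain of that arm or of the whole chromosome is among the commonest changes in colorectal cancer. These gains often include the centromere, so both signals rise together. A tumour averaging 4.4 TOP1 signals and 4.0 centromere signals gives a ratio of 1.1, as does one averaging 2.2 and 2.0, although the first has twice as many copies. Your result would argue against substantial focal amplification, while leaving the most likely kind of gain hidden.

Your readers will already have the counts you need. Report mean TOP1 and centromere signals per nucleus alongside the ratio, and set the threshold for gain from mucosa cut at the same thickness, since sectioning truncates nuclei and lowers counts. To distinguish chromosome 20 gain from a general rise in ploidy, add a probe for a less frequently altered chromosome, such as chromosome 2.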